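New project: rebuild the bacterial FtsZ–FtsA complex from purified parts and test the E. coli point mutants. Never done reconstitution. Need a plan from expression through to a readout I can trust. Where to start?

Start with wild-type proteins and aim for FtsZ recruitment to liposomes, because FtsA binds FtsZ weakly in solution and works on membranes. Loose and Mitchison (2014) is a good protocol source.

Express both as His-SUMO fusions in C41(DE3), inducing overnight at 18 °C. Run nickel, cleave with Ulp1, then polish FtsZ by anion exchange and FtsA by gel filtration. Leave both C termini untagged, since FtsZ's binds FtsA and FtsA's binds lipid. FtsA aggregates readily, so keep it dilute in 500 mM KCl with glycerol, magnesium and ADP.

Work in 50 mM Tris pH 7.5, 150 mM KCl and 5 mM magnesium chloride. First confirm GTP-dependent FtsZ polymerisation by light scattering at about 10 µM, and FtsA binding to 2:1 DOPC:DOPG liposomes.

Then combine 3 µM FtsZ, 1 µM FtsA, 1 mg/mL liposomes and 2 mM each of ATP and GTP, with GTP regeneration. Float through sucrose and quantify by gel, since pelleting confuses binding with polymerisation. Controls should omit FtsA, lipid or GTP, and include FtsZ lacking its C-terminal peptide.

Test mutants alongside wild type from two preps, repeating the individual activity checks to distinguish lost binding from damaged protein. If recruitment is too transient for flotation, or you need dynamics, use TIRF on supported bilayers with about 1.5 µM FtsZ, partly labelled, and 0.5 µM FtsA.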